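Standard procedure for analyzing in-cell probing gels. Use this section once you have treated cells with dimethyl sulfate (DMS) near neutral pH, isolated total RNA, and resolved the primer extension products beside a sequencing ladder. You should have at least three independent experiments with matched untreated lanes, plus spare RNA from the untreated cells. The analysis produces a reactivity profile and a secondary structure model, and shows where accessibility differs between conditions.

Common practice is to score A and C and either discard other bands or ascribe them to odd folding. Both choices overlook pseudouridine, which reads as U but apparently reacts more easily with DMS. The evidence is narrow and results across labs are mixed, so confirm it for each RNA.

1. Before masking, record all G and U stops reproducibly above the untreated lane. Show them distinctly in the reported profile so that candidates survive.
2. Derive folding restraints from A and C, the dependable reporters. Enter G and U as missing in that file alone.
3. Look up reactive uridines among known modification sites, since some may already be mapped.
4. Incubate about 30 micrograms of the spare RNA with 0.17 M CMCT, a carbodiimide, in denaturing urea-bicine-EDTA near pH 9 for 10 minutes at 37 °C. This labels G, U and pseudouridine.
5. Precipitate, then incubate for four hours at 37 °C in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. This clears G and U while sparing the pseudouridine N3 adduct.
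6. Map stops beside a control lacking CMCT. Widespread G and U bands suggest incomplete reversal. Leave strong natural stops unassigned because they hide the answer.
7. Call sites positive in both assays probable accessible pseudouridines, and CMCT-only sites probable shielded ones. DMS-only sites may be ordinary uridines in unusual surroundings. DMS silence proves neither pairing nor lack of modification. Without CMCT data, write "possible pseudouridine" and give local environment as the alternative.
8. For further support, probe an unmodified transcript and cellular RNA after identical refolding. Only the latter carries modifications, so bands unique to it favor that explanation.
9. Include G and U when comparing conditions, because proteins can protect them. The customary cutoff is 1.5-fold, averaged over three or more experiments, and does not demonstrate contact.

Do not infer pseudouridine from unmodified transcripts or from alkaline probing, where ordinary G and U react. The interpretation is untested for mutational readouts.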